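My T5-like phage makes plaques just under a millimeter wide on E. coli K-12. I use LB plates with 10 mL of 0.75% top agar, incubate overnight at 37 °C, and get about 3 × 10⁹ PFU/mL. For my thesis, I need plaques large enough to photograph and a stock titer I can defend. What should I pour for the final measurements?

Pour 0.3% ordinary agar, made with 3 g per liter of LB, onto 1.5% bottom agar. Your plaques may become several times wider, and your present titer may prove severalfold low. Leave the agarose on the shelf. Although it sets nicely at 0.3%, it can give half the diameter you would get with agar, or less, and a smaller count too.

This has not been established across many phages, so confirm that your count has topped out. Spread one set of dilutions across 0.2%, 0.3% and 0.5% overlays, two plates each, and do the whole experiment three times with everything else unchanged. Allow 30 minutes on a level bench near 20 °C, or longer for the softest plates, and do not invert any that look loose.

Divide each count by the product of plated milliliters and dilution, then compare the logarithms. If 0.2% and 0.3% agree, use 0.3% for every titer in the thesis. For the photograph, a sparsely populated 0.2% plate may be better, provided that the caption states the concentration.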